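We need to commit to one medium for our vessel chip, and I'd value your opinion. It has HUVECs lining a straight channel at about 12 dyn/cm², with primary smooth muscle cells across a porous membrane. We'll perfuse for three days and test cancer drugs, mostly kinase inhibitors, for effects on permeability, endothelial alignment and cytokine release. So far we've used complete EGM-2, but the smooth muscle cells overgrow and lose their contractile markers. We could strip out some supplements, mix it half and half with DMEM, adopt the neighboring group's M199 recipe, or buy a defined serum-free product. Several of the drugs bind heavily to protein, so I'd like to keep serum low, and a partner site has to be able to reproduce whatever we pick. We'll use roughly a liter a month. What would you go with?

I'd go with stripped-down EGM-2, made from the basal medium and separate supplements, provided it passes the alignment check below. Your HUVECs are already used to it, it has only 2% serum, and your partner can buy identical components.

Keep the 2% FBS, ascorbate and heparin, which helps restrain smooth muscle growth. Omit EGF, FGF2 and IGF, the likeliest drivers of your overgrowth. Leave out hydrocortisone during the assay, because it suppresses cytokine release and tightens the barrier. Replace the kit VEGF with a known concentration of recombinant VEGF165, starting around 1 ng/ml. The growth factors also affect your drug results, since they can bypass an inhibited kinase or create dependence on it.

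Expand each cell type in its usual medium, quiet the smooth muscle cells in low serum for about 48 hours before adding HUVECs, and switch to the assay recipe once the endothelium is confluent. Ramp up the flow and allow a day before dosing.

Before committing, compare it with complete EGM-2 over three full runs, checking permeability, alignment, and calponin or smooth muscle myosin. Include TNF as a positive control for leak and cytokines, and a reference VEGFR inhibitor. If the endothelium thins, add back FGF2 at 1 to 2 ng/ml. If only the barrier suffers, restore a low, fixed dose of hydrocortisone.

If any of your drugs hit VEGFR2, as many kinase inhibitors do, also run the same low-serum recipe in M199. HUVECs can need VEGFR2 to align in M199 yet align without it in EBM-2, the kit's base, so you could miss a drug effect. This is uncertain for inhibitors and cocultures. Choose the M199 version if the reference inhibitor blocks alignment only there and both cell layers stay healthy throughout.

A defined serum-free product is my next choice, and becomes better if serum variation proves limiting, but it needs validating under shear and may contain plenty of drug-binding albumin. Mixing with DMEM changes the base without removing the mitogens, while traditional M199 recipes usually rely on high serum and variable tissue extract.

Reserve one serum lot for both sites. At your usage, 500 ml covers about a year for the two of you, so buy a liter. Even 2% serum binds some inhibitors substantially, and tubing and PDMS can absorb them, so measure free drug at the outlet for your key compounds.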